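This method is for cataloguing precisely excised, TA-bounded internal eliminated sequences (IESs) by comparing a germline-enriched assembly with a somatic reference. In Paramecium tetraurelia, aligning short-read contigs and keeping TA-bounded insertions recovers most IESs, but expect to miss roughly 5%. The misses include tandem pairs, in which two IESs are separated by one or a few retained nucleotides, sometimes within exons. Other kinds of IES are missed too, so do not attribute the whole shortfall to pairs.

One possible explanation is that the aligner merges a pair into a single insertion, which then fails the boundary filter. Alternatively, pairs may never reach the filter, being lost to repeat masking or to broken or IES-free contigs assembled from mixed germline and somatic DNA.

Look for missed sites independently of the assembly by mapping the germline-enriched reads to the somatic reference and finding positions with excess alignment ends. One way, at about 165-fold coverage, is to require more than 15 ends (roughly 10% of mean coverage), coverage below 300-fold, and a position more than 500 bp from scaffold ends. Leave TA out of the criteria so that it serves as a check: expect it at about 99% of sites. List the sites that lack an assembly call.

Trace a few dozen of these read-only sites through each pipeline stage to see where they disappear. Also run known or simulated tandem pairs through the pipeline, with matched single IESs as controls.

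If pairs merge and are rejected, the first thing to try is splitting rejected insertions into two deletions around a retained spacer. Require that both parts are TA-bounded and that removing them restores the somatic sequence exactly. As a working minimum for each part, use the shortest ordinary IES length, 26 bp in Paramecium. Adopt splitting once it recovers the test pairs, leaves the single controls intact, and a sample of real splits is confirmed by spanning reads or sequenced PCR products from independent DNA. For sites missing from the contigs, try local reassembly first.

Loss of pairs is established for P. tetraurelia with reads of about 100 nt, BLAT alignment and a TA-boundary filter. With other species, aligners, long reads or exact-junction filters, make the inexpensive read comparison anyway, and trace the losses before building a rescue step.

Assembly comparison alone is adequate for describing general IES properties when a shortfall of a few percent is tolerable. By default, keep its calls as the core catalogue, report read-only sites as candidates, and add splitting only when tracing shows that merged pairs are being rejected.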